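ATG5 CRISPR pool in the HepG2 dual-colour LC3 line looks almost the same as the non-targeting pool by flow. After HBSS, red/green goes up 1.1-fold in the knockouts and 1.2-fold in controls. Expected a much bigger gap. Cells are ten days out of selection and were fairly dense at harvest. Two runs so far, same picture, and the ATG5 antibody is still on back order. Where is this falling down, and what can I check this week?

The weak link is probably the starvation response or how it's measured. With controls rising only 1.2-fold, even a perfect knockout would look much the same, so you can't judge the pool yet. I'd consider these causes, in order:

- The cells were too dense or incompletely starved. Crowded HepG2 in spent medium can have raised basal autophagy, leaving little room for induction. Plate for 50 to 60% confluence at harvest, refeed the evening before and again two hours before starting, and wash twice with warm HBSS containing calcium and magnesium.
- The reporter needs longer. Red-only signal builds slowly against a large cytosolic pool, so try 4, 8 and 16 h, with a viability dye.
- Red is falling with green. Lysosomes also degrade mCherry, so the ratio can cancel real flux. This may not hold in every line, so check each colour against fed cells in your existing files. If both drop in the controls, score green loss (autolysosome formation) and red loss (degradation) separately, correcting each against identically treated cells expressing mCherry-GFP without LC3. Bafilomycin should largely prevent both losses.
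- The analysis is flattening the shift. Very bright cells often respond poorly. Gate live singlets with moderate expression, compensate, and calculate red/green per cell from linear values.
- The pool is only partly knocked out. Unedited cells and in-frame alleles preserve autophagy, so look for a responding subpopulation in the ratio histogram once the controls work.

This week, run both pools fed, in HBSS, and with 250 nM Torin 1 overnight. Include HBSS plus 100 nM bafilomycin at 4 h. If Torin separates the pools and HBSS doesn't in either colour, fix the starvation. If neither moves the controls, check for red-only puncta under the microscope. Compare raw ratios too, because knockouts should sit lower even when fed, and normalising each pool to itself hides that. You can check this in your existing files today.

You don't need the ATG5 antibody to test the knockout. Blot for LC3 and p62 after 2 to 4 h with and without bafilomycin. A good pool has little or no endogenous LC3-II even with bafilomycin, and usually more LC3-I and p62. Sanger sequencing across the cut site in both pools, analysed with ICE or TIDE, will estimate the frameshift fraction.

If LC3-II persists or frameshifts are below roughly 70%, try another guide, or sort the lowest red/green cells after Torin and validate those by blot.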